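Single-cell Raman spectroscopy aims to tell quickly, from scattered light, whether an antibiotic affects a bacterium. Near the inhibitory dose of some drugs, certain susceptible cells shift their spectra one way, others shift oppositely, and many stay put. Their average scarcely moves, suggesting resistance.

Gene-knockdown screens compare bacterial strains across a range of knockdown strengths. For a very sensitive gene, both strains grow as badly as possible at all but the mildest settings. A score spanning the whole range washes out the difference found there.

In each, pooling unlike parts drags a strong, localised effect toward nothing.

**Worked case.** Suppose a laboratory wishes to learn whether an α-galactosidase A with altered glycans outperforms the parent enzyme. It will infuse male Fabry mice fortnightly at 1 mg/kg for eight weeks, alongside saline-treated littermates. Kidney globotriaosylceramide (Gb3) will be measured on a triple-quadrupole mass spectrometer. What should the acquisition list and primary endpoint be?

The parts are now molecular species. Non-hydroxylated Gb3 corresponds to the mildest knockdowns, where a difference can appear. Mono- and di-hydroxylated Gb3 resemble the cells that stay put, for infused enzyme barely lowers them. That is an observed property of this kidney, and its reason is unsettled. If they form half the starting pool, enzymes leaving 10% and 30% of the remainder give totals of 55% and 65%, and a threefold advantage looks marginal.

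The laboratory should therefore set transitions for all three classes, from about C16 to C26, including unsaturated forms. After normalising to internal standard and protein, it should sum each class per animal. The non-hydroxylated sum becomes the primary endpoint, and both hydroxylated classes are reported separately as percentages of saline.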